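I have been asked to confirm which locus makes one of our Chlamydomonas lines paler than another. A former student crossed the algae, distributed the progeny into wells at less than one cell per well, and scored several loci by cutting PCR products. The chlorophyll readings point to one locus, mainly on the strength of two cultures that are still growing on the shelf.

Two wells are a slender basis when either could have started from several cells. A clean banding pattern can conceal a sizeable share of the other allele, and it says almost nothing about new mutations. I should sequence the scored loci in the measured cultures and both parents, checking the traces for overlapping alleles and unexpected changes. After that, I need to isolate single colonies and repeat both typing and chlorophyll measurements on several. If paleness stays with the locus there and in independent progeny, I can report the link.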